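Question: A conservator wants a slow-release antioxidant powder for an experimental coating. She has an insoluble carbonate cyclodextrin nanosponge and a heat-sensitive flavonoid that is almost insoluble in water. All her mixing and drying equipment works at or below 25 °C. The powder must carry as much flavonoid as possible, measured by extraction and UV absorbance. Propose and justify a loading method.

Model answer: Thermal decomposition is the first worry, but nothing here is heated.

The real difficulty is transferring one solid into another through a liquid. Only what dissolves is likely to make the journey, so the liquid giving the strongest binding need not give the greatest uptake.

Water favours occupation of cyclodextrin cavities but would deliver only traces of this flavonoid. Freeze-drying the supernatant, as is conventional, would also sacrifice sedimented particles. She would obtain a weak powder and underrate her carrier.

She should instead soak the nanosponge in concentrated ethanol solution and filter it off, which can yield roughly ten times the loading. A small test must first show that the flavonoid dissolves completely and the polymer neither dissolves nor becomes tacky. She should then stir 10 mg/mL flavonoid with 5 mg/mL carrier in absolute ethanol for 48 hours away from light, filter, and dry for three days at 25 °C. As support for the method is limited, identically recovered samples from water and 50% ethanol, with undissolved flavonoid removed before the carrier is added, should be assayed before scaling up.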